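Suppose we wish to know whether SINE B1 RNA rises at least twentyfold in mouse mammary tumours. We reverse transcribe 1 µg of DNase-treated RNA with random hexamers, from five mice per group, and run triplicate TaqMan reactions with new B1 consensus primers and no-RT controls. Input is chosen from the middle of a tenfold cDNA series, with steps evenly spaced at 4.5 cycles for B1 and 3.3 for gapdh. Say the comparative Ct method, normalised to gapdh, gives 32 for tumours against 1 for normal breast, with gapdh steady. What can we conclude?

The instrument records the cycle at which fluorescence crosses a threshold, and the comparative Ct method converts that to abundance by assuming a doubling each cycle. The dilution series tests this assumption. A spacing of 3.3 cycles confirms it for gapdh, but 4.5 cycles means that B1 amplifies only about 1.67-fold per cycle. Even spacing shows that this inefficiency is consistent, and normalising to gapdh cannot cancel it.

With gapdh steady, a reported 32 represents a five-cycle shift. The corresponding change is 1.67 to the fifth power, or about 13-fold. A true twentyfold rise would require about 5.9 cycles and would be reported as roughly 58.

Abundant genomic B1 copies could also contribute signal, but DNase treatment and clean no-RT controls would dispose of that concern. Consensus primers will still detect B1 sequences embedded in longer transcripts, so the measurement covers B1-containing RNA generally.

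The data therefore indicate a substantial rise of about 13-fold and do not establish one of at least twentyfold. The results should be recalculated with the measured efficiencies or the standard curves. Whether twentyfold is actually excluded depends on the confidence interval around the corrected estimate.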